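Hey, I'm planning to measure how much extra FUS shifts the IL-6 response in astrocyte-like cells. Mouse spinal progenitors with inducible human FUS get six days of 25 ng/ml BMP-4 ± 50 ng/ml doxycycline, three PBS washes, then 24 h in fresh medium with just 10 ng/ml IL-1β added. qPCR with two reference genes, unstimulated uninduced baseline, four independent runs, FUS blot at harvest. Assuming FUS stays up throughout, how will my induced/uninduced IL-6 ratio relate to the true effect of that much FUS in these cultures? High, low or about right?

It should be about right. Both arms get the same BMP-4, washes and IL-1β, so with FUS staying up, the ratio reflects what that amount of extra FUS does to IL-6 mRNA at 24 hours.

The one other difference is doxycycline, which can dampen inflammatory signalling and impair mitochondrial translation, and so might pull the ratio down. Those effects generally need micrograms per ml, though. Your 50 ng/ml is about 0.1 µM, roughly 20 to 200 times lower, and three washes followed by drug-free medium leave far less during stimulation. I wouldn't expect any appreciable bias from it.

Normalise IL-6 to the geometric mean of your two reference genes, calculate the induced/uninduced ratio within each run, and do the statistics on the four ΔΔCt values. The shared unstimulated baseline cancels out of that ratio, so noise from a barely detectable resting IL-6 signal won't carry into it. Report the geometric mean ratio and its confidence interval next to the FUS increase on your blot.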